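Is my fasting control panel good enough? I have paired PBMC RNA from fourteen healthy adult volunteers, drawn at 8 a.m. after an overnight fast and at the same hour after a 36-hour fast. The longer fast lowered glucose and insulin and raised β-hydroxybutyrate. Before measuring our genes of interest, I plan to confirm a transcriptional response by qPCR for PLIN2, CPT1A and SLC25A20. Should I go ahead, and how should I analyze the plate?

A rushed analysis of raw Ct values could mistake unequal RNA input for a response, so normalize carefully. Your choice of genes is sound.

These PPARα targets cause trouble in mice fasted for 24 hours, whose PBMCs show no clear rise in Cpt1a or Slc25a20 and a fall in Plin2. There, you would confirm the response through decreases in Srebf1, Insig1 and Scd1. Your samples come from people, comparing 36 hours with an overnight fast, and in that setting all three of your genes are expected to rise. Proceed as usual.

1. Confirm the fast independently. Your glucose, insulin and ketone measurements already do this, although you should look through the individual values for anyone who may have eaten.

2. Try a few pairs first. The evidence is limited and results differ among laboratories, so check the direction and approximate size of each change in your own hands. Make sure the primers amplify efficiently and the reference genes stay stable with fasting.

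3. Run the three targets and the references in technical replicates, keeping both samples from each person on one plate. Include controls without template and without reverse transcriptase.

4. For every sample, calculate ΔCt as the target Ct minus the mean reference Ct.

5. For every volunteer, calculate ΔΔCt as the 36-hour ΔCt minus the overnight ΔCt. The fold change is 2^(−ΔΔCt).

6. Average ΔΔCt across the group, calculate its confidence interval, and convert both to fold changes. Values above one for PLIN2, CPT1A and SLC25A20 confirm the response.

If the genes stay flat despite the blood chemistry, examine baseline conditions, assay performance and cell composition. Bear in mind that bulk PBMC measurements cannot tell regulation within cells from a change in the cell mixture. If they rise as expected, move on to your genes of interest.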